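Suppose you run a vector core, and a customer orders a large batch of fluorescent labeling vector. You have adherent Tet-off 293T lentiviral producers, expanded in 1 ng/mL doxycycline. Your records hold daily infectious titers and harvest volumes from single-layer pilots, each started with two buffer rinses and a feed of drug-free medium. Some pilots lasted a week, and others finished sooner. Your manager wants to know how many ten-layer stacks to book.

Each of those titers comes from whatever cells stayed in the vessel after someone handled it. These cells grip poorly, and rinsing probably loosens them by an amount that depends on who does it. So if you simply scale up your records, you risk budgeting around a needlessly low, erratic yield.

Repeat the pilot without rinsing. Drain gently, refill slowly with warm doxycycline-free medium, discard and replace it at 24 hours, and harvest daily from 48 hours. At this dose, dilution is enough: 20 mL left behind in a fresh liter gives about 0.02 ng/mL.

Now sum titer times volume over all harvests and divide by growth area. Allow roughly a quarter less per area in ten-layer stacks. Multiply by stack area and your purification recovery, divide the order by that figure, and round up.

Please don't just add a bonus to the old numbers. The evidence is too narrow to tell you the size of the gain, so confirm your estimate in replicate full-size stacks before promising delivery.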